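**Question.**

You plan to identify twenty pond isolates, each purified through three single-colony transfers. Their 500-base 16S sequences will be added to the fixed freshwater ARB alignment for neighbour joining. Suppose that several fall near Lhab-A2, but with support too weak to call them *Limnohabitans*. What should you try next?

**Model answer.** Chimeras between species are a common worry, but are unlikely from purified cultures.

Trying another algorithm would leave the underlying data arranged exactly as before, and a second test cannot catch a fault that it shares with the first. Two stains of a blood culture can both overlook yeast, possibly because the sampled drop holds none.

Here the common material is the alignment. Better support from another program could simply lend confidence to a wrong genus, especially as Lhab-A2 appears to include *Polaromonas* relatives alongside *Limnohabitans*.

Instead, export references from across the tribe and add near-full-length cultured members of every neighbouring genus. Remove all gaps and realign references and isolates together with MAFFT. Build trees from full-length and trimmed sequences, and see which part of the tribe each isolate joins. Name the genus if that placement is supported at both lengths, and otherwise report Comamonadaceae with the database label.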